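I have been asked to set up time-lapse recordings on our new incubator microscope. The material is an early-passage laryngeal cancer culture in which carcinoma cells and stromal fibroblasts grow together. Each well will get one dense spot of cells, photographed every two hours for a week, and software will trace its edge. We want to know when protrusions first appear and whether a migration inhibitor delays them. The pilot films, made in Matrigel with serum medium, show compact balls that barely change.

A traced outline reports cell movement only while the gel beneath it stays put. That rules out my first idea, which was to add collagen I. It activates the fibroblasts, which haul on its fibres and can wreck the gel in roughly five days. My software would record the inward pull as retreat, and I might credit the inhibitor. Frequent imaging cannot fix that, and I know of no collagen dose low enough to trust. I will use Matrigel alone and get the invasion from the medium.

First, I need conditioned medium. I will grow cancer-associated fibroblasts, ideally myofibroblastic and near passage four, to 80–90% confluence in DMEM/F12 with 10% fetal bovine serum. I will spin the harvested medium, pass it through a 0.22 µm filter and freeze one pool at −80°C.

Second, I will combine it with an equal volume of complete Endothelial Cell Growth Medium 2, which brings EGF, FGF2, IGF1 and VEGF. Merely cutting the serum would risk losing the fibroblasts.

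Third, each well of a 96-well imaging plate gets 30 µL of 4 mg/mL Matrigel, left for two hours. I do not need embedding, so I will spot 5,000 cells in 5 µL on top, where growth is faster and shapes are more elaborate. I will renew the mixed medium every two or three days, although that interval is a guess.

Fourth, I will export area and perimeter²/(4π × area) for each frame. A circle scores one, and protrusions raise the score.

The recipe has had little testing, so I will film untreated wells for the whole week, looking for a receding gel edge from day five and for fibroblasts spreading on the plate floor. Finally, I will stain for E-cadherin and vimentin to check that both populations remain. Cells carrying both markers may be tumour cells in partial epithelial–mesenchymal transition, so I will leave them out of the fibroblast count.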